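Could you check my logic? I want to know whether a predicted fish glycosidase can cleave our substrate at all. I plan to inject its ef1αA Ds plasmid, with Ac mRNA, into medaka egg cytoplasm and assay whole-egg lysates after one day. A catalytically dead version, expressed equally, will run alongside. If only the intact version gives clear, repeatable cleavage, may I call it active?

Reply: The egg's own glycosidases would be most people's concern, but your dead version controls for them.

You are using one inherited setting, and a candidate tested away from its optimum can look weaker than it is. That misleads when the conclusion rests on a ranking, a maximum or an absent signal. With one-day medaka lysates, cytoplasmic injection makes ef1αA seem no better than β-actin or mRNA, although ef1αA alone yields about 3.5 times more when put into the yolk.

You may well be making less enzyme than you could. However, you are asking whether cleavage occurs, and supposing that it clearly does. More enzyme could only enlarge a signal that has already answered the question. Inject the cytoplasm as planned, and if you get that result, report the enzyme as active on your substrate.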